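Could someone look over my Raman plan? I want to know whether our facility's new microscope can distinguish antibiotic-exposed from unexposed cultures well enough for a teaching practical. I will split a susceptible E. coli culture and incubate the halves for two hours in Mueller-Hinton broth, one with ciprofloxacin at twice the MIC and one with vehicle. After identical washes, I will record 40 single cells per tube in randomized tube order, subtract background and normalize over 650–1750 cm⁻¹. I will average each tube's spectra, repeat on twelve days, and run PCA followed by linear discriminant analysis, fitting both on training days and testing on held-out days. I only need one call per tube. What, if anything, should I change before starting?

You need one call per tube, and twelve days will give you twelve pairs of averaged spectra. Splitting each culture balances the starting biology, while holding out whole days tests what a class will face, which is a fresh culture on a new day. On its face, this is a sound design.

If it nevertheless failed in careful hands, the likeliest reason would be that the drug's effect was small beside daily variation. Ciprofloxacin acts on DNA replication, and cells need not change their overall composition immediately. Normalization also removes differences that merely make the whole spectrum brighter.

However, two hours in this broth allows several generations of growth. At twice the MIC, susceptible cells should mount a DNA damage response, elongate and alter their balance of nucleic acid and protein. Your window contains bands from both, and their ratios survive normalization. Averaging 40 cells reduces noise and tolerates some weak responders, so I doubt that the signal will be too small.

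Could the classifier succeed for a misleading reason? Residual ciprofloxacin should be far too dilute for ordinary Raman detection after washing. Broth carryover is addressed by identical washes, and randomized order keeps instrument drift from consistently favoring one treatment. The controls may reach a higher density and a different growth state, but that is a consequence of exposure. It would matter if you claimed a signature specific to ciprofloxacin, which you do not.

That leaves overfitting. With only 24 spectra, discriminant analysis can fit noise if given many principal components. Because you fit both steps on training days alone, this should show up as poor test performance, provided you do not choose the component count by looking at those same test results. Twelve days will give only a rough accuracy estimate, but enough to judge a teaching exercise.

I would run the plan as written, simply fixing a small number of components, such as three, before seeing the data. I am fairly confident that it will classify most held-out tubes correctly, and more confident that it is a fair test of whether the practical will work.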